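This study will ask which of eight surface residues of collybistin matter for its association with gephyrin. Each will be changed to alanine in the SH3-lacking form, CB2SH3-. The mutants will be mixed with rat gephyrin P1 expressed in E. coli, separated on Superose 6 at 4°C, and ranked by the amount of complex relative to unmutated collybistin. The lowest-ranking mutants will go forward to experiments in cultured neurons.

All rankings will use gephyrin's higher oligomers (apparently about 1.2 MDa). Lipid-free trimers give no detectable complex even with unmutated collybistin, so every mutant would look defective.

To maximize yield, each 90 µL reaction will contain 1.5 nmol each of gephyrin, collybistin and Folch brain lipids in dodecyl maltoside micelles. Samples will spend 30 minutes on ice and run with 0.01% detergent. Void peaks will be checked by gel and against each protein alone with lipid. Mutants will be ranked only when the unmutated reference assembles and those controls exclude aggregation.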